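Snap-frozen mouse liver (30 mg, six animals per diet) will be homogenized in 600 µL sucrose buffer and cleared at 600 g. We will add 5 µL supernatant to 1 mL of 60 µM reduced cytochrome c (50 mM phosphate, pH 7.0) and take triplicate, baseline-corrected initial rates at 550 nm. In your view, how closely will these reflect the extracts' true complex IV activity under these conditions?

The step I would examine first is the sucrose homogenization, because sucrose preserves the outer mitochondrial membrane, which excludes added cytochrome c. With fresh, intact mitochondria this could hide most of the activity. Your tissue, however, is frozen, thawed, homogenized and then diluted 200-fold into hypotonic phosphate, all of which favour outer membrane rupture. Carried-over sucrose is only around a millimolar, so it offers no protection. Detergent might raise the rate further, but it also changes the enzyme's turnover.

The reductant used to prepare cytochrome c could also interfere, since leftover ascorbate or dithionite would re-reduce the product. That requires an appreciable excess, which ordinary desalting or careful titration avoids. Baseline correction handles autoxidation.

Substrate depletion looks manageable too. You are adding about 0.25 mg of tissue, or roughly 25 µg of protein. At a rough 100–300 nmol/min/mg, that oxidizes about 3–8 of the 60 nmol present per minute, giving an easily measured fall of 0.05–0.15 absorbance units per minute.

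I expect your initial rates to reflect the extracts' complex IV activity closely under these conditions and to support the diet comparison. Fit the first 30 seconds or so, because the reaction is approximately first order, and normalize to extract protein.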